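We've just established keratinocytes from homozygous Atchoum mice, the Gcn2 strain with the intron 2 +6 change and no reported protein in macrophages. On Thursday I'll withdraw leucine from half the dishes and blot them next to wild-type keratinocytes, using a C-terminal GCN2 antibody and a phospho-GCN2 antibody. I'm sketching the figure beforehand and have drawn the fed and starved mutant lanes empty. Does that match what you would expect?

I would draw a total GCN2 band near 190 kDa in both mutant lanes, possibly lighter than wild type. A +6 substitution can leave some normal splicing, and a small in-frame skip would keep your epitope with little change in size. Atchoum fibroblasts make GCN2 even without UV stimulation, so the macrophage blank is a poor guide. Evidence in other cells is thin, and you will need to check yours.

Most importantly, add keratinocytes with a validated deletion, such as the exon 12 allele. Lyse fed and starved cells of all three genotypes directly in denaturing buffer and run them together. Give each antibody its own copy of the membrane, so that one cannot block the other, and judge absence from the total blot.

A band that vanishes only in the deletion is residual GCN2, whereas one present throughout suggests cross-reactivity. Normalize to loading and express the mutant as a fraction of wild type. If protein remains, its activity is still unknown, so make the deletion your null control.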